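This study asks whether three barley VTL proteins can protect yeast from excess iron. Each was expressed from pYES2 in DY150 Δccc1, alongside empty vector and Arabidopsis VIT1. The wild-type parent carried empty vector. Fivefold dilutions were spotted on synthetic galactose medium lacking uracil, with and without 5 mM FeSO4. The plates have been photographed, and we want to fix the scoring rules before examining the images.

A negative VTL result needs retesting in another host when it comes from BY4741, which can conceal rescue that is visible in DY150. These strains are already in DY150, so we will score the existing plates in the standard way.

We will first confirm that all strains grow without added iron. On high iron, the wild type and VIT1 control must grow while the empty-vector mutant is suppressed. If these controls separate poorly, we will titrate the iron and spot again.

For each candidate, we will record the greatest dilution showing growth and compare it with the empty-vector mutant on the same plate. Consistently better growth on iron will count as rescue, even if it falls below wild type.

Rescue will be reported as support for iron removal from the cytosol, without assigning a destination or metal specificity. A candidate that fails will be reported as not complementing in DY150, then tested at lower iron and checked for protein accumulation and localisation. Failure will not be taken to exclude transport in barley.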